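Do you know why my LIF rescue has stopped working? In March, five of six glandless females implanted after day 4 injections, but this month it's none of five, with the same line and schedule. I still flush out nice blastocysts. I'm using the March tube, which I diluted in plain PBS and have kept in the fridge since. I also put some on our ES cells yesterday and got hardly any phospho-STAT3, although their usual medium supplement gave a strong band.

Your LIF has almost certainly lost its activity. Dilute protein in plain PBS sticks to the tube and deteriorates over months in the fridge. The ES cells responded to their usual supplement but barely to your stock, and the healthy, unattached blastocysts are just what you would expect from glandless females that got too little LIF.

Get a fresh vial rather than raising the dose of the old one. Reconstitute it as the datasheet directs, ideally at 100 µg/ml or more, with 0.1% sterile, low-endotoxin BSA as carrier. Freeze single-use aliquots in low-binding tubes at minus 80 °C, and thaw and dilute them just before injecting.

Before using more mice, wash your ES cells, rest them without LIF for four to six hours, and give them about 10 ng/ml for 15 minutes. Compare phospho-STAT3 with the new stock, the usual supplement and no LIF. Then repeat your March dose and schedule, and check with blue dye on day 5 or 6.

If verified LIF still fails, collect a uterus about an hour after injection and stain for phospho-STAT3 in the luminal epithelium. No signal points first to dose or delivery, while a good signal would send me to check plug dating and serum progesterone.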